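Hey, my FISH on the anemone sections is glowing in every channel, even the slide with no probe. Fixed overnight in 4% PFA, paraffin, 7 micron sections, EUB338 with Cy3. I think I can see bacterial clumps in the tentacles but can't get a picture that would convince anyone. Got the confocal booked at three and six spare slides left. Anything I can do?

That is almost certainly autofluorescence from the anemone tissue and any algal symbionts, made worse by fixation. Your best chance today is to separate it from Cy3 spectrally, using the slides you already have.

1. Run a lambda scan on the no-probe slide, exciting at 561 nm or your nearest line and collecting in 10 nm steps. Take a Cy3 reference from a drop of diluted probe.
2. Scan the clumps with identical settings and unmix. Cy3 peaks near 570 nm, whereas fixation background is broad and chlorophyll peaks near 680 nm.
3. Without spectral detection, collect about 570 to 600 nm and overlay a 488 nm excited green channel. Real signal should be disproportionately bright in Cy3.
4. Use a 63x oil objective, one Airy unit and short z-stacks to resolve individual cells. Nematocysts and gland granules can mimic clumps, so look for bacterial shapes, with DAPI if present.

Save the six spares for a rerun. Cy5 often gives better contrast, provided you collect below the chlorophyll peak or avoid the algae. Try one pair of adjacent sections with EUB338 and NON338 in the same dye, since that control reveals nonspecific sticking and is what will convince people. If background still wins, test photobleaching under a bright LED before hybridisation, then fall back on CARD-FISH for a stronger signal.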